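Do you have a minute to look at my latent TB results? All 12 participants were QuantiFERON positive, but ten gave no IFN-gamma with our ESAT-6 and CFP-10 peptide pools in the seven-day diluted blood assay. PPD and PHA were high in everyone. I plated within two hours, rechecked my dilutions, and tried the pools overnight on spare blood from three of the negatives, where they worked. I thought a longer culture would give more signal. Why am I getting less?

Most likely the seven-day diluted format is a poor fit for your peptides. Blood proteases probably break them down too soon to sustain a week's response, so I'd use recombinant protein for this assay. Your overnight test shows that the pools are active and those donors have responsive cells, and high PPD shows that the cultures can support recall. Neither PPD nor PHA tells you whether peptides last. The effect may not hold in every lab, and degradation is unproven, so check before switching.

Longer also only gives more if the responding cells survive and expand. QuantiFERON catches immediate release from effector cells in 1 mL of undiluted blood, whereas a 200 µL well at 1:10 holds just 20 µL, so it may start with very few ESAT-6 or CFP-10 specific cells. PPD contains many antigens and recruits far more cells, including those primed by BCG. See whether your two responders had the highest QuantiFERON values, which would point towards cell numbers.

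The other thing to check is DMSO, since a level tolerated overnight can suppress a week of proliferation. Aim for 0.1% or less, and add the pools to some PPD wells. If the PPD response drops, use a more concentrated stock or a cleaner peptide preparation.

To separate these, take three negatives and one responder and compare blood at 1:2, 1:5 and 1:10, harvesting on days 1, 3 and 7, with matched unstimulated wells. Keep the final peptide concentration at about 2 µg/mL each, and run recombinant ESAT-6/CFP-10 protein at 5 to 10 µg/mL alongside. Contaminants can mimic a rescue, so aim below 0.1 EU/mL endotoxin in the well, and include unexposed donors and an irrelevant protein made the same way. Rescue with more blood points to cell numbers, while rescue with protein suggests peptide persistence is limiting. Assay replicates separately, as scattered positive wells are a good sign of too few starting cells.

If you simply need to measure these responses, I'd use your peptides in undiluted blood for 16 to 24 hours, since they already work overnight. If you need expansion capacity, use protein in the best long-culture condition, or fall back on a cultured PBMC ELISpot with peptide restimulation. I wouldn't take these negatives as a reason to doubt the QuantiFERON results.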